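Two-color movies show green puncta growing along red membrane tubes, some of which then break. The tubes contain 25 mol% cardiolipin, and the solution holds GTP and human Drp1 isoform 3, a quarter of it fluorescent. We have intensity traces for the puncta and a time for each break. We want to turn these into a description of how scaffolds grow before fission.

Only labeled molecules give light, whereas any active molecule can contribute to cutting. Let f be the labeled fraction and b its incorporation efficiency relative to unlabeled Drp1. In a simple model, a scaffold of N subunits contains Nfb/(fb + 1 − f) labeled ones. As b approaches zero, the scaffold goes dark yet still cuts. Fission by a mixture therefore cannot validate its label.

Setting f = 1 removes that ambiguity. Apply pure probe to tubes for ten minutes, wash, and require binding. Next measure its GTPase rates with and without 25% cardiolipin liposomes, and calculate S = rate with lipid / rate without. Discard probes with S near one. Because S conceals proportional losses, also compare each rate with wild type.

Expect ordinary Alexa 488 maleimide labeling to erase stimulation. BODIPY-FL iodoacetamide can keep it, at a risk of aggregation. GFP weakens Drp1 at either terminus, but a C-terminal monomeric EGFP fusion at f = 0.5 is one usable choice. Findings conflict between laboratories, including over the better terminus, so measure binding and S yourself.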